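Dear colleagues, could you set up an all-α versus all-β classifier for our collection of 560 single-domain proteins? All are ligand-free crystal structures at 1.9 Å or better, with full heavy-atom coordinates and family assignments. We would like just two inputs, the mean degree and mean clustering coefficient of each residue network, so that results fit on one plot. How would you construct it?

Your request leaves open what counts as a connection, and that will largely determine the plot. Counting everything within a broad radius can bury a few distinctive relationships among many commonplace ones, so that even suitable statistics appear blind.

For your proteins, the conventional Cα radius of 7–8.5 Å would merge much of the two clouds, probably by producing triangles in both kinds of fold. You might then think that two averages cannot work without sequence separation. They do work near 5.5 Å, but only in a narrow interval, which is gone by 5.0 Å.

Since you have the side chains, we suggest chemical links, which tolerate a broader range of settings. We would join consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic residues with side-chain carbons within 5.0 Å, oppositely charged residues with side-chain nitrogen and oxygen within 6.0 Å, and disulfide sulfurs within 2.2 Å. Linking all heavy-atom contacts is no substitute. We would tune the hydrogen-bond limit on training data, expecting separation from about 3.4 to 5.0 Å, and assess a logistic regression on held-out families.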